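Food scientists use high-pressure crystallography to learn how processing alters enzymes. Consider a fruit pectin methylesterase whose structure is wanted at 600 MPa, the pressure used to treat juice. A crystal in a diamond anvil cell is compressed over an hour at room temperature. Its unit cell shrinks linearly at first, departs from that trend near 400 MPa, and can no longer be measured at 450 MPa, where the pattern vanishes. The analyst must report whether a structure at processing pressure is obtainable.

Reporting 450 MPa as the crystal's limit could mistake an effect of the compression schedule for a property of the enzyme. At a conformational transition, hurried molecules probably end up in different states, so the lattice ceases to repeat. Given time beforehand, a crystal may remain ordered to twice its apparent limit.

The remedy is an overnight incubation well short of the transition, since equilibrating at the destination may come too late. Stabilize a new crystal in the pressure medium and bring it to roughly two-thirds of the failure pressure, here 300 MPa, on the linear part of the volume curve. Keep it there for 12–16 hours, tolerating some loss of diffraction. Then verify the pressure, raise it stepwise to 600 MPa, and record data when pressure and cell have settled.

Experience with this technique is too limited to guarantee success for another protein, so test it directly, varying the duration or holding pressure if necessary. Incubation is unlikely to help if the enzyme truly unfolds or its new shape is incompatible with the packing.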